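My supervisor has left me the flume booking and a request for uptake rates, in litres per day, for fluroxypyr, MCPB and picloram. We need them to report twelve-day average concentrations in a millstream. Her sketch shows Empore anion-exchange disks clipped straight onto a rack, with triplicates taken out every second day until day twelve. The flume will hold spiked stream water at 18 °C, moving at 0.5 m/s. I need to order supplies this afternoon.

The triplicates for days eight, ten and twelve worry me. With nothing shielding them from that flow, disks can begin to lose their integrity after a week or so. Half my series could be hard even to unclip and extract, and a better cleanup would do nothing for it. I'd also expect humic staining, noisier masses and earlier flattening. Bare disks would be fine for a yes-or-no survey of one to four days, but this job needs 0.2 µm polyethersulfone membranes, so those top the order.

The week is a loosely supported figure with no established cause. A few uncovered spares on the rack will show whether it holds here.

First, I'll leave the membranes in methanol overnight and rinse them. The disks get acetone, methanol, water, 1 M sodium hydroxide and a final water wash, and stay wet while I assemble the samplers.

Next comes recovery from spiked, dried disks, using 10 mL of 9:1 ethyl acetate/acetic acid, with the acetic acid completely evaporated before methylation. Picloram is acidic enough that it may elute badly.

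Then I'll run her time points with covered disks. I'll change the water before they clear about 10% of it, and measure both the outgoing and fresh batches.

For each compound, I'll fit M(t) = M∞(1 − exp(−kt)), find the half-time from ln(2)/k, and fit a straight line to the points up to then. Its slope over the mean water concentration is her rate, Rs.

I can't promise twelve days yet, since half-times can be as short as six even with covers. If including later points noticeably lowers the slope, we'll split the deployment, because M/(Rs × t) would otherwise underestimate the concentration. In the millstream we'll use identical assemblies, note how each disk looks on return, and compare the triplicates.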